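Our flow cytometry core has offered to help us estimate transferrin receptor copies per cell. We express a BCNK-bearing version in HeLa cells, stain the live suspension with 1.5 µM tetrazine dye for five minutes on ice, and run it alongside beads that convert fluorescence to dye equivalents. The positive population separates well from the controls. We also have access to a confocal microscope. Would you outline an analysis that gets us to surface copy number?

Normally one reads copies straight off the bead curve, but beads only tell you how much dye is present. Perhaps a fifth of your receptors carry any. A solution rate equation cannot supply the correction, because cells show a one- to two-minute burst followed by a sluggish climb. Nor does a flattening titration prove saturation. Additional dye, incubation or heat yields progressively less, and higher doses can hurt cells.

Measure the correction on your confocal, provided it supports photon counting and fluorescence correlation spectroscopy. Make a receptor with eGFP on its cytoplasmic side and stain exactly as for cytometry. From correlation measurements in solution at the imaging settings, obtain B, the count rate per particle, for eGFP and for dye dequenched with 500-fold excess BCNK for 30 minutes.

Next, image 15-40 cells. Use a single membrane mask for both colors, excluding internal receptors. Each molecule number is N = mean counts / (pixel dwell time × B). Allowing for dark eGFP, the labeled fraction is 0.8 × N(dye) / N(eGFP). Divide your background-subtracted dye equivalents by it.

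Because results conflict across groups, check the fraction yourself before adopting one-fifth.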